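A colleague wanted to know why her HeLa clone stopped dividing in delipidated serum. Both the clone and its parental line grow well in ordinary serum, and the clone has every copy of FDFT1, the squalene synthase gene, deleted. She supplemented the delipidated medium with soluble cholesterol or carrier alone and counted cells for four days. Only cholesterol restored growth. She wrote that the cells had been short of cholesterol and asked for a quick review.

Her reading is sound. A cholesterol rescue can mislead when the block comes from 25-hydroxycholesterol, because adding the two together can restore SREBP-2 target genes, cancelling the inhibition that the supplement was meant to bypass. Those transcripts then need measuring in the rescued cells. Here no oxysterol was added, and the block is a deletion. No supplement can bring squalene synthase back, so sterol synthesis stays off while growth recovers. With the carrier control already done, she can report that cholesterol was limiting for growth in this medium.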